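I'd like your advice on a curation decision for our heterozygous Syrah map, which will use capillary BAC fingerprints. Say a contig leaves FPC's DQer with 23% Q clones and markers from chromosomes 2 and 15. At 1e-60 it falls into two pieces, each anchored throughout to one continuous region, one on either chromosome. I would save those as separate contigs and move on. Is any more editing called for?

No more is needed. Manual splitting is for confirmed chimeras that stay joined at 1e-60, as most early-formed, Q-rich grapevine chimeras do. Yours would separate, and the anchors along both pieces would independently confirm the repair.

Experience with Q fraction differs among labs, so test it against anchored contigs of similar size and anchor count before prioritizing the remaining map by it. It has no bearing on this decision. Accept the rebuild, record the two clone lists and assign the pieces to chromosomes 2 and 15.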